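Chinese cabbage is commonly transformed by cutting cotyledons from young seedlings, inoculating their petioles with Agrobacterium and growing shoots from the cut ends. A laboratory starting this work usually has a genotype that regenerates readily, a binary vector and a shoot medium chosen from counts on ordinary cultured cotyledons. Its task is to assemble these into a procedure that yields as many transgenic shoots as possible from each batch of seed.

Plan around the loss of regeneration that follows inoculation. Even a responsive genotype can lose roughly one to two thirds of its shoots, so its record in ordinary culture is a poor guide.

Two preparations matter most. First, raise the donor seedlings on tenoxicam, which dampens plant immunity. This can give around 40% more shoots after infection. Adding the drug with the bacteria seems logical, but neither that nor adding it to shoot medium improves yield. Second, choose the auxin level on inoculated explants, because infection raises the NAA optimum. Hold cytokinin constant and compare the usual NAA concentration with several higher ones.

The full procedure is as follows.

1. Germinate sterilised seed on medium containing 50 µM tenoxicam, and leave it out of every subsequent medium.
2. Excise the cotyledons and dip the petioles for about two seconds in Agrobacterium at an OD600 of 0.2.
3. Co-cultivate in darkness for three days at 23 °C.
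4. Move about ten explants to each plate of shoot medium containing cytokinin, the chosen NAA level, silver nitrate and an antibiotic against Agrobacterium. Grow at 25 °C with 14 hours of light.
5. With a RUBY or eYGFPuv vector, omit kanamycin and hygromycin, which cost further shoots. Look for red colour or fluorescence under 365 nm light, respectively.
6. Count shoots at 25–30 days, then root and genotype the positives. Record their source explants, since neighbouring shoots may share an event.

The timing evidence is limited to one dose, the gain refers to total shoots, and the culture settings are not proven optima. Check your genotype against a solvent control with three replicates of 50 explants, including uninfected explants to show the cost of infection. Divide total shoots by explants for regeneration efficiency, and positive shoots by explants for transformation efficiency.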